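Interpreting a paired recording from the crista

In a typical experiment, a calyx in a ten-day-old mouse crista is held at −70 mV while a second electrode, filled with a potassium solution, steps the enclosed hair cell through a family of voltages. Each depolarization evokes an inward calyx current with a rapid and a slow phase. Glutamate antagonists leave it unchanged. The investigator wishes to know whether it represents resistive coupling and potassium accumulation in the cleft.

These observations cannot yet establish transmission. An electrode that has lost its seal can deliver K+ to the calyx by ionophoresis and reproduce all of them, including the resistance to antagonists.

The deciding evidence is the presynaptic current in the same sweeps, viewed without leak subtraction. Divide holding voltage by holding current: usable recordings exceed about 100 MΩ, whereas 10 MΩ suggests an open pipette. Confirm that ±10 mV steps around −100 mV evoke membrane capacity transients and that larger steps evoke voltage-gated currents with tails. A failed electrode gives a linear current-voltage relation through the origin.

Next examine the calyx. A true response from a hyperpolarized holding potential develops gradually and falls abruptly on repolarization, while the artifact jumps symmetrically. Step the calyx itself by +10 mV and fit its slow relaxation. Agreement with the evoked time constant to about 10% favours the artifact.

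The numerical limits are approximate, and partial failures can be subtle, so give the presynaptic evidence priority. Failed sweeps show at most that the calyx responds to applied potassium.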